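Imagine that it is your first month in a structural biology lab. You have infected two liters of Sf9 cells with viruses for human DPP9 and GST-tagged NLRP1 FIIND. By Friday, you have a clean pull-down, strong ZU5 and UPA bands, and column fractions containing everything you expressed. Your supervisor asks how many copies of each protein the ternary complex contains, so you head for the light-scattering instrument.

You will probably measure about 200 kilodaltons, just DPP9 dimer. Why? FIIND cuts itself, but its halves cling together, and the ternary complex needs an additional, free UPA. You purified a weak binary complex that falls apart on dilution.

So give the cells UPA separately. Add a virus encoding SUMO–UPA, joined exactly at residue 1213, and their proteases will expose the correct end. Then look for a leading SEC–MALS peak around 250–265 kilodaltons. Not every lab sees the same behavior, so run your original preparation alongside it and check.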